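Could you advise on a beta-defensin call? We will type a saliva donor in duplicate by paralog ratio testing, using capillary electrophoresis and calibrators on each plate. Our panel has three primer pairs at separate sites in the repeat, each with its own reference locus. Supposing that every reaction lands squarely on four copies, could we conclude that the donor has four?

Your count depends on primers recognising each copy, which is a reasonable thing to pause over. A sequence that escapes recognition escapes on every repeat. In a ratio test with just one primer pair, a variant under a primer can therefore turn five copies into a beautifully reproducible four.

For that to mislead you, though, the loss must go unchallenged by any other marker. Your three pairs bind different sites, so a variant blocking one would leave the other two reading five. Agreement among them is the independent confirmation that duplicates cannot supply. If the calibrators behave and all three give four, report four copies and carry on with your usual analysis.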